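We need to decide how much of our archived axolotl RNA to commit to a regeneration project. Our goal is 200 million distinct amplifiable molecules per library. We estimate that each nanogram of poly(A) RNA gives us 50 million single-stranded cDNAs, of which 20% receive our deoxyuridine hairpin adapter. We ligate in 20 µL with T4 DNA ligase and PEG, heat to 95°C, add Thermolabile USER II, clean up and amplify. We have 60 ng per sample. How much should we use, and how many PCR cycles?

Plan provisionally on 40 ng, but add a purification before digestion. In the heated ligation mixture, only about a tenth of your ligated hairpins will open, so even all 60 ng would supply just 50 to 60 million templates. More cycles would mainly copy those same molecules, and extra enzyme is not an established remedy.

1. Confirm that the deoxyuridine lies in the paired stem, where cleavage is better than in the loop.
2. Cool the heated ligation and add water to 50 µL.
3. Purify it on a column that retains short single strands, such as RNA Clean & Concentrator, eluting with 16 µL water.
4. Mix in 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), and leave at 37°C for 15 minutes.
5. Repeat the column purification to remove cleaved adapter fragments that could form dimers with primers. No gel purification is needed here.

Now calculate your input:

RNA needed = target / (cDNA per ng × ligation efficiency × first recovery × cleaved fraction × second recovery).

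Allow about 0.9 for each column and 0.85 for cleavage. Your estimates then give roughly 7 million usable molecules per nanogram, so you need about 30 ng, and 40 ng leaves a margin.

Those allowances rest on picomole quantities of model oligonucleotides, and scarce cDNA may recover less well. Before thawing the archive, send a defined-length mimic through every step, including heating. Compare equal digested and undigested portions on a denaturing gel, where cleaved fraction = 1 − (treated intact-band intensity / untreated intact-band intensity). Free adapter is a misleading substitute because it cuts well in ligation buffer. Measure column recovery separately with a product-sized oligonucleotide, and update the calculation.

Finally, titrate cycles on a small aliquot and stop before the plateau. With about eightfold more template, expect to need roughly three fewer cycles than direct digestion would require at the same input.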